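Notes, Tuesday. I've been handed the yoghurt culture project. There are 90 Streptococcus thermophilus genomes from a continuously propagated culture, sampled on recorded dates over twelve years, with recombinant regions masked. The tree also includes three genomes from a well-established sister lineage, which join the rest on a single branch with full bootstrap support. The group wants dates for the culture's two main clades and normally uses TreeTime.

Is there any reason to change programs? TreeTime gets into trouble when it has to find the root itself. It uses root-to-tip regression, which disregards shared ancestry, and a wrongly placed root makes branch durations disagree with their substitutions. With only the culture's genomes, I would estimate root and dates together in BactDating, treedater or LSD.

Here, though, the sister lineage gives me a reliable outgroup, and its attachment point fixes the root without any regression. Given the right root, TreeTime should fit about as well as the others. I'll use it.

I'll root on the three sister genomes, prune them while preserving the culture's root, and run TreeTime with the alignment, the dates and `--keep-root` so that it leaves the root alone. I'll look at distance against sampling date for temporal signal and do the routine checks of model fit, since the clock is still an assumption. Then I'll send the group both clade dates with their intervals and a line saying how the tree was rooted.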